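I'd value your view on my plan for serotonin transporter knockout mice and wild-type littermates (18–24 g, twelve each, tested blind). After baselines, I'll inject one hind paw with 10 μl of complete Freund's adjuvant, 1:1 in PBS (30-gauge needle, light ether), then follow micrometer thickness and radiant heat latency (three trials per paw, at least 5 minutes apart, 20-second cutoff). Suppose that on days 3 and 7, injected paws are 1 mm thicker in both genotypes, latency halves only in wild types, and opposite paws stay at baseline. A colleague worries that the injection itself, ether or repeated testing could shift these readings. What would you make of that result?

Start with where your 10 μl goes. The PBS is absorbed within hours, and a 30-gauge puncture should have settled well before day 3. The oil and mycobacteria stay behind and drive inflammation. Roughly 5 μl of oil spread through the footpad could contribute some thickness, but hardly a full millimetre, and it contributes equally in both genotypes.

The ether is largely exhaled soon after recovery. Any lingering effect would reach both hind paws, yet the opposite paws remain at baseline.

The heat then passes through skin to nociceptors, spinal cord and withdrawal. Swelling could alter heat transfer, but it is matched between genotypes. Five minutes lets the skin cool, and the cutoff limits injury. Sensitization or learning sufficient to halve latency should also appear in the equally tested opposite paws, and it doesn't.

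Your colleague's factors would therefore need to produce a large, week-long effect confined to one paw of one genotype, which is unlikely. I'd conclude that the knockouts develop comparable swelling but lack detectable adjuvant-induced heat hyperalgesia on days 3 and 7, implicating the transporter in that sensitization. A PBS-injected group would formally isolate the injection's contribution, but I wouldn't expect it to change your conclusion.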